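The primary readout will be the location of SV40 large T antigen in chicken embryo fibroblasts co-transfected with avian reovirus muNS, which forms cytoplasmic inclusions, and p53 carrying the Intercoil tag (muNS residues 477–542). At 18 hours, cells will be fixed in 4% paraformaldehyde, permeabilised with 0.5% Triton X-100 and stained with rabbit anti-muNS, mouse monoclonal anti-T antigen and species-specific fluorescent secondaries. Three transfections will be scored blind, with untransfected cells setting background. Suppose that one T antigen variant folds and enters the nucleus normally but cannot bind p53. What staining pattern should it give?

Inclusion capture is most straightforward with soluble cytoplasmic proteins. It relies on the prey meeting the bait, having no affinity of its own for the scaffold, and having no indirect route into it. T antigen is nuclear, but it is made in the cytoplasm, where immobilised p53 can intercept it before import. A variant that cannot bind p53 should escape that interception.

One risk is that T antigen sticks to muNS inclusions independently of p53. To change the pattern, this binding would have to compete with a strong nuclear localisation signal and visibly concentrate the protein in the inclusions. These structures recruit proteins selectively, and a normally folded variant has no evident reason to accumulate there. Bridging through wild-type T antigen oligomers could matter in COS or 293T cells, but chicken embryo fibroblasts contain no endogenous T antigen.

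A second risk is false staining of the dense inclusions, which untransfected cells cannot reveal because they have none. However, a mouse monoclonal against an unrelated protein is unlikely to recognise muNS, and species-specific secondaries should keep the signals apart. Cells expressing muNS and tagged p53 without T antigen would check both cross-reaction and bleed-through.

The variant should therefore give nuclear T antigen staining, typically sparing the nucleoli, with no enrichment in the cytoplasmic muNS-positive inclusions. The inclusions should still form and contain tagged p53, although this pair of antibodies will not show the p53. Wild-type T antigen run alongside should colocalise with the inclusions, possibly retaining some nuclear signal, and that contrast makes the variant's pattern interpretable as loss of p53 binding.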